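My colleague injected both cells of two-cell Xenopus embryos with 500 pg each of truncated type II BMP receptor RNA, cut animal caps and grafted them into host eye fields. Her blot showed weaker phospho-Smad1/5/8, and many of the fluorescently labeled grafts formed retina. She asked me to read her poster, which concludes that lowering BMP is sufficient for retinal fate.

Her conclusion is premature. That dose can leave considerable BMP activity while largely silencing Activin/Nodal–Smad2, and the combined block favors retina. She should titrate downward, blot phospho-Smad1/5/8 and phospho-Smad2, and repeat the grafts at the strongest BMP-inhibiting dose that leaves normalized phospho-Smad2 within the control range. There may be none, making this dual inhibition. Reports are mixed, so her own blots must decide. Before exporting the recipe, she should test it with and without Activin/Nodal inhibition, because prolonged blockade of both pathways can lower eye-field expression in adherent human embryonic stem cells.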